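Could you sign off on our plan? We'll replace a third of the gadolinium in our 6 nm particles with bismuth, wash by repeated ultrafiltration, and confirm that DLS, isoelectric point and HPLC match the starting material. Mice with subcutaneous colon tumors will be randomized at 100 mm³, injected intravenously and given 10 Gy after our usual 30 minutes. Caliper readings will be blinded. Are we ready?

One number here, the 30 minutes, is inherited across a manufacturing change. Near the renal threshold of 6–8 nm, clearance depends on size differences finer than routine tests resolve. Exchange and washing probably strip out the fastest-cleared, smallest particles, and the product can linger in blood for hours longer. You would risk irradiating too early and sensitizing normal tissue.

So, not yet. Your three matches can't vouch for pharmacokinetics. Run parent and product side by side by Taylor dispersion, which can reveal a 1–2 nm shift hidden from DLS. Then, even if sizes agree, measure both at treatment dose in your model at 30 minutes, 1, 4 and 24 hours and 7 days, using three or more mice each. Quantify the metals in blood, tumor, kidney, liver, spleen and in-field tissue. Don't simply take the tumor peak. Pick a time when the tumor retains plenty and the blood and adjacent tissue have emptied.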